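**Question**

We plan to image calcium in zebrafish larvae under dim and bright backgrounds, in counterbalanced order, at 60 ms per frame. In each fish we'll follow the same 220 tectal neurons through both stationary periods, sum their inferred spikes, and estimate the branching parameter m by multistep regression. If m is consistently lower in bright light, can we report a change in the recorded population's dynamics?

**Best answer**

Bleaching over the session is the obvious concern, but counterbalancing keeps it from favouring either background. You are also comparing a derived score from a partial sample, and such scores can differ simply because one sample is larger.

That can happen with m: a fixed subset of neurons summed into slow frames gives underestimates, severe below about 100 cells in simulations. The condition with fewer cells then looks further from criticality.

But a false gap of that kind needs unequal counts, and you use the same 220 neurons twice. Keep them all, fit each period, and run a paired test across fish. A consistent drop supports the change you describe.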